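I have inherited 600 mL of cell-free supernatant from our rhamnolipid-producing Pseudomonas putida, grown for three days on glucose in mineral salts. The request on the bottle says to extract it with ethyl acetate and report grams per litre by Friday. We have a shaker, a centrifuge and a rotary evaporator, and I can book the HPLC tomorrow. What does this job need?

Ordinarily I would acidify generously, extract and weigh, but that can miss half the product or more. Excess acid, like too little, encourages an interphase, a probably protein-rich layer that seems to trap rhamnolipid between the liquids. The water can be over 98% depleted regardless, so extracting it again won't help.

I'll save a starting sample and bring the rest to pH 3.0 with HCl, undoing any overshoot with NaOH before solvent goes in. Each 100 mL gets 20 mL of ethyl acetate and 30 minutes at about 250 rpm at room temperature. After centrifuging, I'll measure both volumes, collect the clear top layer and keep any interphase.

My HPLC slot must cover the starting sample, the spent water and, above all, the solvent. Concentration times volume gives each mass. Organic mass divided by starting mass is my recovery, and whatever neither liquid contains is presumably at the boundary.

The exact optimum isn't established. If an interphase persists, I'll try pH 2, 3, 4 and 5 in triplicate and take the best recovery with the cleanest boundary.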